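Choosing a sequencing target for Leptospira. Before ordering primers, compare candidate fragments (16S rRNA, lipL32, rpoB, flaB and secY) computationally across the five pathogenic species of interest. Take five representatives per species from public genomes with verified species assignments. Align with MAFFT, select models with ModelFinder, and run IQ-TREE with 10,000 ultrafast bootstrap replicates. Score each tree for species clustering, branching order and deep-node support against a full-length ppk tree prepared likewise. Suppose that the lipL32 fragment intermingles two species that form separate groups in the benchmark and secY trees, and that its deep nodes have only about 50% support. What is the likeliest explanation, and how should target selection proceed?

I'll follow the differences between species from genome to tree and see where they get lost. The genomes have verified assignments, so the distinction is there at the start. Choosing lipL32 narrows it to a gene that is highly conserved among pathogenic Leptospira, and taking a fragment leaves more variable sites behind. Alignment should lose almost nothing with such similar sequences. Bootstrapping then resamples the few informative columns remaining, and branches resting on one or two changes come and go. That would produce both intermingled close species and deep support near 50%, however many replicates I run.

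I do wonder whether ppk is a fair benchmark, since one gene can have a different history from its genome. To reverse my reading, though, ppk would have to be separating two species that aren't really distinct. Its groups match the verified assignments, and secY independently recovers them, so that is very unlikely. Its exact deep branching order is less assured, but that matters little for choosing an identification target.

Could lipL32 instead have moved between the two species? Leptospira does recombine, but transfer between well-differentiated alleles would tend to place particular strains firmly inside the wrong species. It would not readily explain weak support across the backbone too. Counting informative sites and looking for nearly identical sequences would help distinguish these explanations, although either one makes the fragment unsuitable for this pair.

My reading is that the lipL32 fragment is too conserved to carry enough phylogenetic signal. I would drop it for species identification, while recognising that it remains useful for detecting pathogenic Leptospira. I would finish scoring the other candidates as planned, with secY the leading choice, and order its primers if it separates all five species with strong support and its primer sites are conserved across the wider set of genomes.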